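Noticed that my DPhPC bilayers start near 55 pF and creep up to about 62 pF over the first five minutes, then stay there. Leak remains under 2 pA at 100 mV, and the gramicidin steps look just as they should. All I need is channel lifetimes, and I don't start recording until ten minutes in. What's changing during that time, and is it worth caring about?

The bilayer is almost certainly just finishing thinning, and it isn't worth worrying about. Residual solvent drains into the annulus around the aperture, so the bilayer becomes a little larger and may become slightly thinner. Both raise the capacitance, and a 13% increase that levels off, with a seal above 50 gigaohms, is normal settling.

Gramicidin lifetimes do depend on membrane thickness and tension, but yours has been steady for five minutes by the time you record, so keep the ten-minute wait. Note the capacitance at the start and end of each run, and keep the solvent and temperature the same between membranes, since both affect lifetimes. If an occasional membrane is still creeping at ten minutes, just let it reach its plateau first.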